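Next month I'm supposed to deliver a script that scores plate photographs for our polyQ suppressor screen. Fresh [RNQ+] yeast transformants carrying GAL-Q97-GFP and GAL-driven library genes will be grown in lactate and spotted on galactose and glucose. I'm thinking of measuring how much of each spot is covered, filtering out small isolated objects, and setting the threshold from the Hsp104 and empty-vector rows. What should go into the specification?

The biggest change belongs at the bench. With cells spotted directly from lactate, co-induced suppressors produce only scattered colonies, and that includes Hsp104. My filter would erase the evidence of rescue, and I'd be setting a threshold between two controls that both looked empty.

I'll ask for every culture, controls included, to spend a night in 2% galactose before density matching and tenfold dilution. Suppressors then give uniform spots while inactive genes still fail, which suits a coverage measurement well.

The script must record which route each plate took. For preinduced plates, it will compare coverage with identically handled empty vector at the same dilution, using glucose to flag loading errors. For any direct plates, it will keep isolated colonies and report their number beside the vector's count. Only certain genes give those colonies, so they can't be treated as noise.

I'll label the output as growth relative to vector, since coverage doesn't reveal how many of the original cells were protected. Genes that beat the preinduced vector will be exported for retransformation and a Q97 expression check.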